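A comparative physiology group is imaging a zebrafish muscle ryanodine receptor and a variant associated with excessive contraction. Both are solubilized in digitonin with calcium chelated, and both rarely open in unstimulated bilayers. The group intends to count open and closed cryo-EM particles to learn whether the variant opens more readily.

In a simple equilibrium model, the open-to-closed ratio on a grid equals the resting wild-type ratio multiplied by a mutation factor and a preparation factor. Together, these factors can turn rare opening into a majority, as CHAPS with lipid probably does for sensitized mammalian RyR1. Counts alone therefore cannot give physiological open probability. Hold the preparation factor constant by matching detergent, buffer, support and processing, then compare genotypes. Predict their order from mildly stimulated bilayers, since resting traces conceal differences. For this receptor in digitonin, establish the bias's direction by comparing your own grids and recordings.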